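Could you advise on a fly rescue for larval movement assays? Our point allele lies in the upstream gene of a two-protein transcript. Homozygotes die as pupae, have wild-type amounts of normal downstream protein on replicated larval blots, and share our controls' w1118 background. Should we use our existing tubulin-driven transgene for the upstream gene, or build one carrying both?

An alteration in a message that makes two proteins can lower both, so your locus does bring moi–dTgs1 to mind. There, moi^1 takes away about half the downstream protein, and replacing only the upstream one produces viable larvae that move poorly. Used as a baseline, they understate normal performance.

For that to happen, though, the allele has to deplete the partner. Your blots establish that yours doesn't, at the very stage you will assay. The mutant chromosome already supplies the downstream protein, leaving a second coding sequence nothing to restore. Cross in the existing transgene and run your usual comparison with the w1118 controls.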